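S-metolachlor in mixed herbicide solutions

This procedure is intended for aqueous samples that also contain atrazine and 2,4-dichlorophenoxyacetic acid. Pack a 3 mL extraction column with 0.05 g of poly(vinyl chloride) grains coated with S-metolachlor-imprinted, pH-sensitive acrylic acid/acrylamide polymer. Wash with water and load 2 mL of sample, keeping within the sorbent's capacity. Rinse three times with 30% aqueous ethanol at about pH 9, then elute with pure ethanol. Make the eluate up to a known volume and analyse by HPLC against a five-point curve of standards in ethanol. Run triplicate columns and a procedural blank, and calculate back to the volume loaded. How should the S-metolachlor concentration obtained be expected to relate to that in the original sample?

The result will probably underestimate the original concentration, because the rinses are likely to remove some S-metolachlor along with the competing herbicides. The size of the loss has to be measured.

Retention depends on cavity shape, hydrogen bonding and hydrophobic contact. At pH 9, the acrylic acid groups are largely ionised. They can no longer donate hydrogen bonds to the herbicide, and their mutual repulsion swells the coating and distorts the cavities. Meanwhile, 30% ethanol weakens the hydrophobic binding that might otherwise hold this neutral molecule in place. Conditions that help clear anionic 2,4-dichlorophenoxyacetic acid thus also favour release of the target, and they are applied three times to only 50 mg of sorbent.

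Nothing in the calculation corrects for this. The ethanol standards never pass through a column, the blank reveals only contamination, and triplicates can agree closely while sharing the same loss. Staying within capacity prevents overloading but does not ensure retention during washing.

Before analysing unknowns, load a known mixture and measure S-metolachlor in the flow-through, each rinse and the eluate. If the rinses carry appreciable amounts, lower their pH and ethanol content, checking that HPLC resolves any remaining atrazine and 2,4-dichlorophenoxyacetic acid. Then calibrate with matrix-matched standards taken through the whole extraction.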